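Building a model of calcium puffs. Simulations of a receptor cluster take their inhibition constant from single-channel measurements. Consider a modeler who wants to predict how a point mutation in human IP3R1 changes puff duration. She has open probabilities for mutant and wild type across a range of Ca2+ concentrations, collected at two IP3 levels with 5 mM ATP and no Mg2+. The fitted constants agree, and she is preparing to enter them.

These constants may not apply in cytosol. Saturating free ATP can completely mask weakened Ca2+ inhibition, and altering IP3 does not unmask it. Before simulating, remeasure both genotypes in Mg-free solution with 100 µM ATP, close to the 150 µM EC50. The curve moves rightward, so include measured free Ca2+ of 30, 100 and 300 µM. Fit the falling limb separately and use those parameters, retaining the 5 mM set for comparison. Evidence for masking is limited to one site, and comparing the sets tests it for this mutation.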